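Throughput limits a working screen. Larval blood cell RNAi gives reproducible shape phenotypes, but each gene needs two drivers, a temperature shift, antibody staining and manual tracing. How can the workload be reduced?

Split the screen into a lean first pass and a thorough follow-up. Run every gene with your stronger driver, phalloidin and DAPI, and automated measurement, saving the second driver and antibody for hits. If you score lamellocytes and neither driver suffices alone, try Tep4-GAL4, which is active in both progenitors and lamellocytes and works at 25°C for at least some targets.

Automate tracing first, since it probably costs the most time. Your existing outlines can train and test Cellpose, or you can use nucleus-seeded segmentation in CellProfiler. Bleed into glass-bottom 96-well plates, image automatically and just review the overlays.

If the antibody only identifies cell type, replace it with a reporter in the driver stock, such as msn-mCherry for lamellocytes. Building that stock takes a few generations, so for a short remaining list, a directly conjugated antibody is the quicker saving. Avoid identifying cells by size, since shape is your readout.

Keep the temperature shift if it prevents early lethality or developmental effects through GAL80ts, and let a programmable incubator handle it. If it only boosts knockdown, try a constant 27 to 29°C after egg collection and adjust staging for faster development.

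Before switching, run five or so known hits, including weak ones, and a few negatives through the shortened protocol. If it misses the weak hits, restore one step at a time. Subsampling your existing data will also show how few larvae and cells you need. Cut cells per larva first, since larvae are the replicates, and keep controls in every batch.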